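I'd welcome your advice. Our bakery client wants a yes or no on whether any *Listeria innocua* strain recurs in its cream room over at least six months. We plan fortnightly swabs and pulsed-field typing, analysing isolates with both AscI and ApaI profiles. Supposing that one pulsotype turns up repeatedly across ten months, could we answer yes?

Your design admits only isolates that pass two tests, and rules like that can lose whole groups with an unusual property. Indeed, some *L. innocua* clones are untypeable with ApaI, so you may omit a resident. That misleads when the conclusion depends on completeness, as with counting strains or declaring that none persists.

Your client asks only whether at least one recurs. Restoring omitted isolates could add recurring strains, but could never remove the one you had observed.

So you could answer yes. Use the ordinary two-enzyme analysis as planned, and report the matching patterns with their sampling dates. Describe the finding as at least one strain recurring over ten months, whether by survival or reintroduction.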